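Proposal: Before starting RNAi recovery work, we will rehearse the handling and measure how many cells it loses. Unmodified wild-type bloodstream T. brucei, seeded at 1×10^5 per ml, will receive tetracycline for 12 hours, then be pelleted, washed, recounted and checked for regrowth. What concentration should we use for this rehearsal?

Review: Overgrowth could spoil the counts, but that seeding density leaves ample room for 12 hours.

The plan resembles those in which a trigger given in excess may outlast its removal and keep working. In an inducible RNAi line, leftover drug could hold the repressor off its operator and delay regrowth. Hence the use of doxycycline titrated to roughly 300 pg/ml for reversible arrest.

That chain needs a drug-controlled construct, however, and wild-type cells have neither repressor nor hairpin. Whatever remains after washing has no knockdown to prolong, so titration would be pointless.

Use the routine 1 µg/ml tetracycline, wash in 20 ml of medium, and compare total cell numbers before and after.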